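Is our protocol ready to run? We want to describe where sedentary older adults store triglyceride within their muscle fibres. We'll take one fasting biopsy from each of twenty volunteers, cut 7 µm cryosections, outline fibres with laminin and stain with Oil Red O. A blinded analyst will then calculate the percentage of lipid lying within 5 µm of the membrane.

Best answer: Not quite. Your outcome is one region's share of a total, which is only trustworthy if the measurement treats all regions alike. When signal is added in one place or overlooked in another, the share moves, and it moves the same way in every specimen. Blinding can't correct that.

Your stain may colour membrane lipids at the rim, and its high background may conceal droplets. The explanation is unsettled, but the likely error is too large a peripheral share, which you might then report as a feature of ageing. The evidence is limited and comes from lean men, so in your volunteers this is a suspicion to check.

Oil Red O shifts apparent storage towards the fibre edge relative to BODIPY 493/503, so a distribution based on it needs confirmation, however clean the slides. Add BODIPY on adjacent fixed sections, for 20 minutes in the dark, and image within about a day. Measure the same fibres with both dyes, starting with at least 13 per type per biopsy, and try a 2 µm band as well. If the shares disagree, prefer BODIPY, and use electron microscopy for an independent check.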